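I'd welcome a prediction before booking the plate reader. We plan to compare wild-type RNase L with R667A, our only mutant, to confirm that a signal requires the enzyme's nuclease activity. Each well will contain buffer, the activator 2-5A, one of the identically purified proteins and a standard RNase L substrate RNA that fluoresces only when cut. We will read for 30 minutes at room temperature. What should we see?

Relying on a lone catalytic-dead mutant can be risky, because a substitution may damage other functions that contribute to an outcome. In cells, R667A fails to restrain migration although another inactive variant, Y312A, succeeds. Taken alone, it makes cleavage look necessary, possibly because it also binds partners differently.

For that confusion to arise, there must be some noncatalytic way for the protein to produce the outcome. Your wells offer none. There is no downstream pathway, and the fluorescence is itself a measurement of cutting.

Expect a rising signal with wild type and a trace near background with R667A. You can read that difference as RNase L nuclease activity, so book the instrument and use the two proteins you have.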